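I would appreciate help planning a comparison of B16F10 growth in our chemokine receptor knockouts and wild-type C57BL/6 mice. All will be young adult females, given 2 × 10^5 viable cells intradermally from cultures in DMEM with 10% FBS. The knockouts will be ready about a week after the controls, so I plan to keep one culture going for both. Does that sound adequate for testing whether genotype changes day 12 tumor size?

Matching viable cell counts is the standard safeguard, but it misses a change that can occur during your extra week. Cultures that reach about 80–100% confluence pellet black. In this model, with one stock at any rate, such cells produce smaller day 12 tumors than gray to white cells. If the knockouts alone got dark cells, you could mistake that for a gene effect.

Ideally, inject age-matched mice of both genotypes from a single suspension. If you need two dates, include both genotypes on each and time a separate thaw for each date.

Passage each thaw 3–5 times, splitting first at 50–60% and then about daily, with 1.5 × 10^6 cells in 8 mL per 10 cm dish. Never let it exceed 80%. Require a pale pellet and at least 95% viability. A black pellet calls for a new vial even if the count passes.

Measure blind and keep small tumors in the analysis, since size is your outcome. I would wait for the knockouts and give everyone the same pale preparation.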